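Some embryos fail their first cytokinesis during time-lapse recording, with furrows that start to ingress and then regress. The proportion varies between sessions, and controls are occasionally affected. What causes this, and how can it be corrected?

The likeliest cause is osmotic or mechanical stress from the mount, since controls are affected and the rate varies by session. Assuming these are C. elegans embryos, those dissected before the eggshell and permeability barrier are complete are especially vulnerable. Select embryos with visible pronuclei, and use fresh 2% agarose pads with correctly diluted egg buffer, sealed against evaporation. For younger or permeable embryos, use Shelton's growth medium in a hanging drop or with 25 to 30 µm spacer beads.

Overheating comes next, particularly with temperature-sensitive strains, so measure at the slide and hold it near 20°C. Phototoxicity is also possible with fluorescence. Halve the excitation, take fewer planes and image every 10 to 20 seconds.

To distinguish these, compare the usual mount with imaging, the usual mount on the stage without imaging, and an uncompressed mount with imaging. Failure only after imaging indicates light, rescue in the uncompressed mount indicates pressure, and failure in all three suggests medium or temperature. Repeat over two or three sessions, noting each embryo's stage at mounting.

If controls recover but experimental embryos still fail, look for multinucleate cells in freshly dissected embryos or film in utero. Failures there point to a real defect in cytokinesis or the eggshell, and FM4-64 uptake after meiosis will reveal a leaky barrier.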